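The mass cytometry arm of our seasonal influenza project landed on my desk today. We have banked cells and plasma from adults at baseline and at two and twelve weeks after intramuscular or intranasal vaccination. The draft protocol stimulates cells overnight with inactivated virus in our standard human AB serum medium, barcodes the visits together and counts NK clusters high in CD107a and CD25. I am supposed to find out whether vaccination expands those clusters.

A quick run could show stable clusters and wrongly declare NK responses unaffected. Whatever instrument I use, influenza antibodies in the AB serum will already support both defining markers at baseline. Nor can I treat CD25 as evidence of T cell help, because it follows IgG and type I interferon without measurably requiring IL-2.

Above all, I need an IFN-γ channel. I'll divide one serum lot, remove IgG from half with protein G and verify removal by ELISA. Every visit gets both media at 10%, with and without antigen. After background subtraction, intact minus depleted estimates the IgG contribution, and week two minus baseline within a medium estimates cellular change. I expect that change to fade by week twelve. I'll stratify by cytomegalovirus serostatus and CD57, since seropositive donors could dilute the boost.

Antibody effects need a separate plate, where aliquots of the same baseline cells receive antigen and the donor's pre- or post-vaccination plasma. I'll compare CD107a within each vaccine type, anticipating a possible rise only after injection.

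Reports from different groups are inconsistent. My pilot must therefore establish the plasma effect's direction and show whether depletion lowers CD107a and CD25 while sparing IFN-γ.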